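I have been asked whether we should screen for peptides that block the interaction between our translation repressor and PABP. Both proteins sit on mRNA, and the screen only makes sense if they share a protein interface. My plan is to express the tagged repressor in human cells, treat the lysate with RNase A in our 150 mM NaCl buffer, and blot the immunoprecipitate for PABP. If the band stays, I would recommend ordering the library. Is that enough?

I must digest at high salt too. Overexpressed CERKL keeps PABP through RNase at 150 mM, perhaps because packing shields the RNA, yet loses binding when RNase and high salt are combined. Our repressor could do likewise.

I'll adjust paired aliquots to 150, 450 and 600 mM NaCl, add 100 µg/mL RNase A or buffer, immunoprecipitate, and compare PABP per unit of bait. A drop requiring both treatments means RNA contributes at high salt, and the screen waits. If PABP holds throughout, I'll test direct binding with purified proteins before ordering peptides.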